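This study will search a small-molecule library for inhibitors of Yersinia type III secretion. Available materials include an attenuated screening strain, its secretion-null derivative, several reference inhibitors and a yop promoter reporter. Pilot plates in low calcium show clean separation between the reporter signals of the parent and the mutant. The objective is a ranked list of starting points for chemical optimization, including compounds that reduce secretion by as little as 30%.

The primary endpoint will be secretion, measured for every compound. The reporter will not determine advancement, because it responds through feedback that appears to require about 70% inhibition or more. Compounds giving 30–50% can leave transcription unchanged, so neither a relaxed cutoff nor qPCR is likely to recover them. Growth rescue is also indirect and is unproven as a backup.

Calibration. Because that threshold rests on few compounds, we will titrate reference inhibitors, including a partial one, and plot each readout against secretion on gels. A good Z′ against the null establishes only that complete inhibition is detectable.

Primary measurement. Cells expressing YopM–β-lactamase will be pregrown in low calcium at 26 °C, dispensed at 25 µl into 384-well plates, and incubated with about 50 µM compound for two hours at 37 °C. After centrifugation, 10 µl of supernatant will be mixed with 10 µl of 500 µg/ml nitrocefin. Absorbance (A) at 490 nm will be read after 30 minutes.

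Hit definition. Inhibition will equal 1 − (A_compound − A_null)/(A_vehicle − A_null), accounting for cell density. Replicate noise will set the cutoff, with the aim of detecting about 30% inhibition. Reproducible hits will advance regardless of reporter signal.

Confirmation. We will exclude toxic compounds and β-lactamase inhibitors, then examine native effectors and translocators on gels, since inhibition can vary by substrate and assay.

Classification. Hits that lower expression will be retested at 37 °C in high calcium, where secretion feedback is off. An lcrF deletion will show whether a further decrease is measurable. A decrease confined to low calcium will suggest feedback. A decrease in both media will suggest an expression effect and prompt checks of unrelated genes and virulence plasmid copy number.

Host cells. We will measure translocation and inspect cells for toxicity. Compounds blocking only translocation fall outside this design and would require a cell-based primary screen.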